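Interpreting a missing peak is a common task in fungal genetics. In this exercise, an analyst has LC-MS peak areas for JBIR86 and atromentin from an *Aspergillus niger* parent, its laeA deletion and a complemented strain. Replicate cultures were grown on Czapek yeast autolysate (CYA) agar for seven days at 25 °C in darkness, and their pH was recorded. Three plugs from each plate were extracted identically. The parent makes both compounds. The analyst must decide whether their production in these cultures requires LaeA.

Compare the deletion directly with its parent. For each compound, divide the mean peak area in the deletion by the mean in the parent, and judge the difference against the variation among replicates. A ratio near zero, with production restored by complementation, supports a requirement for LaeA. A ratio near one indicates that LaeA is dispensable under these conditions.

This ordinary reading can underestimate dependence when cultures come from yeast extract sucrose agar, which allows both compounds, and asperrubrol, to be made without LaeA. These cultures came from CYA, where that bypass is not seen. The parent also makes both targets, so a loss would be detectable. The existing data suit the question, and there is no need to regrow the strains on another medium.

Finish by examining the pH records, because LaeA loss weakens acidification and could affect production indirectly. If the strains differ, a comparison at controlled pH can test that explanation. Report the ratios and state that the conclusion applies to seven-day cultures on CYA.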